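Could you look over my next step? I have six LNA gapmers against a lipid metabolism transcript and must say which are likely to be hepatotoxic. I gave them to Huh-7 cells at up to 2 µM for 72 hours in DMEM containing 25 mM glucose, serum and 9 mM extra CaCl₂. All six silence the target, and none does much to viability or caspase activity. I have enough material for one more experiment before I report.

Most people would raise the dose, but your oligos already get in. The likelier weakness is glucose, which lets Huh-7 cells tolerate mitochondrial injury by running on glycolysis. Spend the remaining material on the same titration in glucose-free DMEM plus 10 mM galactose, 10% FBS and 9 mM CaCl₂, where mitochondria must supply the ATP. Read viability and caspases across days two to five against untreated cells in that medium, and flag dose-dependent responses. Evidence across sequences is sparse, so trust negatives only if known hepatotoxic and tolerated gapmers separate alongside them.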